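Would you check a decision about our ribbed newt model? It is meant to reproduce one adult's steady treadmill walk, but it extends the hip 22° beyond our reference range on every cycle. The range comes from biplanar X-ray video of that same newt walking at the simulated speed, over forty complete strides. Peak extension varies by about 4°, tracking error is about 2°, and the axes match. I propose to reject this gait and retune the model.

Yes, reject it and retune. An overshoot of this size would be inconclusive against a few ligament-only cadavers, whose limits living animals can exceed. Your reference, however, already records the living individual performing the very task you are modelling, and 22° is far greater than its stride variation or your tracking error.

Find where in the cycle the extension curves diverge, adjust the model, and compare all three hip rotations over the full stride again. You have no reason to widen the reference range. Report that this simulation does not reproduce the newt's walk.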